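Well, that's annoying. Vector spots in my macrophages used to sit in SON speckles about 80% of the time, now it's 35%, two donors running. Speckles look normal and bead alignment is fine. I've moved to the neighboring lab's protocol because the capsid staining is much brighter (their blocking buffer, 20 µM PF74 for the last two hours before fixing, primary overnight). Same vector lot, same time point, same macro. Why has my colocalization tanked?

The PF74 is the likeliest cause. At 20 µM it displaces CPSF6 from capsid, which exposes epitopes (hence the brighter staining) but also releases complexes from speckles, and two hours gives them time to drift.

- To confirm, run one donor with the new protocol, comparing PF74 with DMSO. I'd expect DMSO to restore about 80%.
- If you detect spots by CA, brighter staining could also be adding previously missed ones. PF74 might remove spots too, though that's uncertain. Compare counts per nucleus with DMSO, and rescore on an independent vector label if you have one.
- If DMSO stays low, revert the blocking buffer and incubation separately.

Measure localization without PF74, and likewise capsid integrity or DNA exposure, since it can also open capsids. Measure capsid brightness in separate treated wells, starting at 15 µM for 1 hour and working down to the shortest effective pulse. Don't pool these two donors with your earlier ones.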